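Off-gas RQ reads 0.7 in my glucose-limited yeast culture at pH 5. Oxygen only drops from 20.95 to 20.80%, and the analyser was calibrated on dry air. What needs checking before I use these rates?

Check water vapour first. Respiratory growth on glucose should give an RQ of about 1.0 to 1.1, and just 0.2% water dilutes oxygen enough to explain your 0.7. Even a 4 °C condenser leaves about 0.8%.

Dry the inlet and outlet gas identically, then measure air passed through cell-free medium at your operating settings. Any apparent oxygen drop is your error. Recheck inlet air regularly, since drift or pressure changes matter at this scale.

Next, verify CO2 with a low-range standard, subtract inlet CO2 and calculate outlet flow by inert gas balance. Bicarbonate retention is negligible at pH 5.

If DO allows, reduce airflow until oxygen drops by at least 0.5 percentage points. Until then, use only the CO2 rate, checked against your carbon balance.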